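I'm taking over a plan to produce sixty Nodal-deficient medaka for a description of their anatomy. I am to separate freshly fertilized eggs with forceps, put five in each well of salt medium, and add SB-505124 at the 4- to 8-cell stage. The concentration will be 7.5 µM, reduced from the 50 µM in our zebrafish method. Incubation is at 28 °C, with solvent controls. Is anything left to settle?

The amount has been adapted for the new fish, while the moment of addition is still essentially the old one. A partly converted method is easy to mistake for a fully converted one. But a working dose is only known to work at the stage where it was established, and species can differ in which stages withstand treatment at all.

The figure of 7.5 µM belongs to medaka blastulae. I would be giving it hours earlier, and medaka treated before the blastula stage have been reported to disintegrate. Neither the cause nor the dependence on dose is known, so I can't count on the lower concentration to protect them. I should expect destroyed embryos, and I might waste further clutches suspecting a bad batch of drug.

I'll insert a wait. The separated eggs, chorions on, will sit in inhibitor-free medium until stages 10–11. That takes roughly 6–8 hours, but I'll go by their appearance and remove any stragglers. Leaving them overnight won't do, since Nodal will have acted by gastrulation. Each 1 mL well then gets 0.75 µL of 10 mM stock, which stays in. At about 45 hours I'll tally any disintegrated embryos separately and take my sixty from the intact ones, looking for absent somites, severe nervous system defects and frequent cyclopia.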